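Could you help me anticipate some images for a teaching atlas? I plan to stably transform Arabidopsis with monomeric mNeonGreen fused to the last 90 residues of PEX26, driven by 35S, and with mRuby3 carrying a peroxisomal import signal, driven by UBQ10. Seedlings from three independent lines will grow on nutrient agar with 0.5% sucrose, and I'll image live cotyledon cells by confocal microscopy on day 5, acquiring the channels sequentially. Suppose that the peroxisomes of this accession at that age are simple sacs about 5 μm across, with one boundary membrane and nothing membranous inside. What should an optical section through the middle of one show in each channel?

Start with where each reporter ends up. The C-terminal part of PEX26 carries its membrane anchor and targeting information, so mNeonGreen fused ahead of it will sit on the cytosolic face of the boundary membrane. The mRuby3 is soluble and will be imported into the matrix. A confocal section is roughly 1 μm thick with a high-aperture objective, so it fits comfortably inside a 5 μm sac and excludes most of the signal from the top and bottom.

One concern is that a membrane fusion driven by 35S could reshape the membrane and create internal vesicles of its own. To change your atlas picture, this would have to happen in a substantial share of peroxisomes across your lines. The usual cause of such distortion is a tag that oligomerizes and sticks neighbouring membranes together. Monomeric mNeonGreen has little tendency to do that, and a short tail anchor gives no particular reason to expect inward budding. A very bright line might show some clustering or stray labelling, but I wouldn't expect internal membranes as the typical result. Comparing dim and bright lines would help reveal any dose effect.

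Chlorophyll fluorescence could also intrude on the red channel in cotyledons. It peaks near 680 nm, however, so collecting mRuby3 at roughly 580–630 nm should keep it minor.

Given the sacs you describe, the green channel should show a thin, continuous ring about 5 μm across, with a dark centre apart from faint out-of-focus haze. The ring will look a few hundred nanometres thick because of optical blur. The red channel should show a fairly evenly filled disc of almost the same diameter. The merge will be a red disc with a green rim, perhaps with a narrow yellow overlap, and with no internal green rings or membrane-bounded holes in the red.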